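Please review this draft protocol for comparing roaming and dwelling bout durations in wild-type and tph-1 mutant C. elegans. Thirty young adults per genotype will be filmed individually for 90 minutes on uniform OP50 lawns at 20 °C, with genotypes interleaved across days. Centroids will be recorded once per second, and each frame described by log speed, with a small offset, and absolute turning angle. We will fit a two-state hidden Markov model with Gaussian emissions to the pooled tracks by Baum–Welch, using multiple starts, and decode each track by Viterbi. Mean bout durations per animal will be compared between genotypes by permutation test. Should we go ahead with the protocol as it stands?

Let's start at the plate. Uniform lawns, fixed temperature and interleaved genotypes take care of the main environmental confounds. At the other end, we permute animals, so we are not treating frames as replicates. Multiple starts deal reasonably with poor local optima, and pooling gives both genotypes the same state definitions.

Now we turn a worm into one centroid per second. A dwelling worm barely moves in that time, so its turning angle largely reflects tracking jitter and changes of posture. It also makes short forward and backward runs, while a roaming worm sometimes pauses or reverses. These events last several frames, whereas the states we care about last tens of seconds to many minutes.

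Then we hand those frames to a model that assumes they are independent given the state. It can explain a run of similar frames only by assigning them to a state, so a few seconds of pausing count as repeated evidence for a switch. Taking logs further spreads out the near-zero speeds, and the bounded turning angles are far from Gaussian. The best fit may well separate moving from pausing, and more starts would simply find that fit more reliably. Viterbi's penalty for switching will not rescue us, because it is learned from the same rapid alternation.

What happens to our endpoint? One false interruption cuts a ten-minute bout into two five-minute bouts while hardly changing state occupancy. Since serotonin loss affects locomotion, we cannot assume that the two genotypes are fragmented equally. The permutation test could then correctly detect a difference that we would wrongly call a change in state duration. Truncation at the ends of the recording also shortens bouts, but should matter less than repeated splitting.

We can keep the filming, but the analysis carries a substantial risk of timing the wrong behaviour. We should fit the model to speed and turning averaged over roughly ten-second windows, and check its decoded bouts against blind-scored video from both genotypes before comparing durations.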